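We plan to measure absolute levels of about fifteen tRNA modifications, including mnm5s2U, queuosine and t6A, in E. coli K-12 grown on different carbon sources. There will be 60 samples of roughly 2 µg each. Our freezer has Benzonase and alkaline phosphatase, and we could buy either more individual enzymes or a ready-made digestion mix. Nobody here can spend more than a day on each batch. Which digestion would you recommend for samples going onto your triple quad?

I would buy snake venom phosphodiesterase I and use it with your Benzonase and alkaline phosphatase in a one-pot digest. Your two enzymes alone leave short oligonucleotides, and the third releases most nucleosides within a few hours, though mnm5s2U needs its own recovery check.

1. Start with 2 µg tRNA in 30 to 50 µL of 10 mM ammonium bicarbonate or acetate, near pH 8, with 1 mM MgCl2. Avoid Tris, which can form adducts with cyclic t6A.

2. Add about 5 U Benzonase, 0.1 U phosphodiesterase and 2 U phosphatase from a master mix. Include roughly 10 µM pentostatin and 100 µM tetrahydrouridine against contaminating deaminases, plus 100 µM BHT to protect thiolated nucleosides.

3. Incubate for 3 hours at 37 °C in the dark. Add isotope-labeled internal standards at the start if you have them.

4. Acidify mildly with formic acid and remove the enzymes with a rinsed 10 kDa filter. Check recovery first, because some membranes retain hydrophobic nucleosides such as i6A and ms2i6A.

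5. Inject about 50 to 200 ng from a 4 °C autosampler, or freeze at -80 °C. Calibrate each modification against an authentic standard, and normalize to canonical nucleosides measured by UV or in a diluted injection.

Before committing the samples, digest pooled tRNA for 1, 3 and 6 hours and confirm that mnm5s2U, queuosine and t6A plateau. Even at a plateau, this mix can leave some mnm5s2U as a dinucleotide (m/z 610.1) or an unidentified product 154 Da heavier than the nucleoside (about 458.1), losses that a nucleoside spike cannot reveal. How much is uncertain, so monitor both across the gradient against an enzyme blank. If they are substantial, validate another digestion, ideally on a known amount of modified oligonucleotide, or report mnm5s2U as a lower bound. Then run three batches of 20, with carbon sources spread across them and a pooled control and enzyme blank in each.

Much of E. coli t6A exists as cyclic t6A, which opens under mildly alkaline conditions, so report your value as total t6A once you have confirmed conversion. Glutamyl-queuosine likewise hydrolyzes to queuosine. If you need those native forms, use acidic extraction and nuclease P1 followed by phosphatase at or below neutral pH.

A ready-made mix such as NEB's Nucleoside Digestion Mix is better if minimal setup matters most, but give it the same checks, since bulky modifications can release slowly.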